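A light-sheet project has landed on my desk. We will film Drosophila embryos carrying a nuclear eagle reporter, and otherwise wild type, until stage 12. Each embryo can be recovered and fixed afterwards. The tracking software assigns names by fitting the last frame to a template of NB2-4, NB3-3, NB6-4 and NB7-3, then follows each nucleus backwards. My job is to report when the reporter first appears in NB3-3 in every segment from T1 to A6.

A quick run would give me thoracic onset times that probably belong to another neuroblast. The template has four slots, but a stage 12 thoracic hemisegment has five Eagle-positive neuroblasts, and reporters show the extra one too. That cell, proposed to be NB3-4, lies at row three, column three. The software would call it NB3-3 and discard or misname the real NB3-3, one place lateral to it.

I therefore need markers to name the tracks.

First, I will stop filming at stage 12, with delamination complete, and fix at once. Waiting would make matching harder, and thoracic NB6-4 and NB7-3 die around stages 13 to 15.

Second, I will stain for Eagle, Msh, Engrailed and Deadpan, and register that stack to the final frame. Deadpan helps me exclude progeny that retain the reporter. Msh is the channel I cannot give up.

Third, I will set apart the posterior Engrailed-positive pair, NB6-4 and NB7-3, noting that my abdominal total of four includes the NB6-4 glioblast. I should have three candidates left in the thorax and two in the abdomen.

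Fourth, I will assign NB3-3 to the candidate without Msh, checking with Ems antibody in sibling embryos. The Msh-positive cell anterolateral to it is NB2-4. The Msh-positive cell directly medial to it in the thorax is NB3-4, which should also have Eyeless.

Fifth, I will give the thoracic template five slots, making thirty across T1 to T3, and inspect any set of four for missed or fused nuclei. Each embryo's abdomen is my control, as it should lack an Eagle-positive, Msh-positive neuroblast medial to NB3-3.

The fifth cell rests on little evidence so far, so I will score by hand how often I detect it. I will also store markers beside names, because “NB3-4” varies between maps. Then I can trace NB3-3 backwards and read off its onset.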